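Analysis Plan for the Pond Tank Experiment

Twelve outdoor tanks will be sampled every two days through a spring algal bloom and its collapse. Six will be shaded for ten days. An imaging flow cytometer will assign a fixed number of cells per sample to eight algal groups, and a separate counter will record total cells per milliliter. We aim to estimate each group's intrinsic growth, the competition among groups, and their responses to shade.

The natural first choice is to fit log-ratio Lotka-Volterra equations to group fractions and read the intercepts as relative growth. That assumes constant total density. When density swings widely, those intercepts can become uncorrelated with their absolute counterparts. Interactions, the only terms density multiplies, fare considerably better, and perturbation effects fare best.

We will therefore scale totals to a mean of 1 before fitting. If their variance is about 1 or more, fraction-based growth estimates will not be interpreted.

This threshold comes from sparse gut evidence, so we will test its relevance to algae. Fractions will be smoothed as (p + 0.001)/1.008 and multiplied by scaled totals to give abundances. The reference will be the ever-present group with the least variable daily log change. Daily log-ratio changes will be regressed on prior fractions and shade, and daily log-abundance changes on prior abundances and shade. Ridge penalties for each coefficient class will be chosen by leaving out tanks. After subtracting the reference's absolute coefficients, we will report between-fit correlations separately for growth, competition and shade.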